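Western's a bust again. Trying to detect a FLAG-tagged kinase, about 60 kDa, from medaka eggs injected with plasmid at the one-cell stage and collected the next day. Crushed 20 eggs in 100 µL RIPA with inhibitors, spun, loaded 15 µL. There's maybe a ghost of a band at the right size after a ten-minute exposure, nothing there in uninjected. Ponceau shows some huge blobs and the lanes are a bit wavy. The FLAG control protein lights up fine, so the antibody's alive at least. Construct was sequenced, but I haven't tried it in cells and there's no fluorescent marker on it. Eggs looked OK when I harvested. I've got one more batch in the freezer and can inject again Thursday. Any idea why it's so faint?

My best bet is that yolk is swamping a small amount of kinase. Day-old medaka eggs contain very little embryo, and the blobs and wavy lanes fit yolk overload, which spoils separation and transfer. The faint band is probably real, given that it's absent from uninjected eggs.

1. Enrich the protein first. Lyse the frozen batch in about 500 µL of cold Tris-buffered saline with 1% Triton and inhibitors, making sure every chorion breaks. Spin, avoid the oily layer, and rotate with 10 to 20 µL of anti-FLAG beads for two hours at 4 °C. Wash, elute and load it all, with an uninjected control. Elute with FLAG peptide if possible, because antibody heavy chain runs near 50 kDa. For fresh eggs injected into the cell, you can instead tear them open in cold saline and collect the embryos away from the yolk.

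2. Expression may also be low, since plasmid is mosaic and there are few cells at one day. On Thursday, inject into the cell at about 10 ng/µL with a GFP plasmid, pool the brightest embryos, and harvest on days one to three. Check that your promoter is active by then. If yours is an ef1αA-driven Ds plasmid, also inject a spare batch into the yolk (2 to 4 nL, 10 ng/µL plus 100 ng/µL Ac mRNA). Somewhat more eggs die, but yield can roughly triple, possibly through expression in the yolk syncytial layer. Don't expect this with β-actin. Harvest these at one day, keep the yolk, and compare by FLAG pulldown, since the gain may vary with the protein.

3. The kinase may be lost in the pellet. Boil some pellet in SDS sample buffer and run it alongside, with a little input and unbound lysate.

4. The construct may express poorly or make an unstable protein, which sequencing won't reveal. Transfect HEK293 cells, if the promoter works there, and blot after 24 to 48 hours.

For the quickest test, spike your FLAG control into uninjected lysate and run it beside the same amount in buffer. A weaker spiked band implicates the yolk, while equal bands point to expression or extraction.

If the construct works in cells but the embryos stay faint, try capped mRNA at around 50 to 100 ng/µL, which gives earlier, much more even expression, though not necessarily more protein at one day.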